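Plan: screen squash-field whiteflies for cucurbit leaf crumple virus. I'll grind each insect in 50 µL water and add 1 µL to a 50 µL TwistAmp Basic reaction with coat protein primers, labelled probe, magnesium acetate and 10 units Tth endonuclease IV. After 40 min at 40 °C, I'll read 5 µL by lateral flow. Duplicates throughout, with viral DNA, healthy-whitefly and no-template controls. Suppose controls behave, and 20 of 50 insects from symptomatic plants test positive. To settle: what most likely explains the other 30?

Most likely, the other 30 carried no virus, or too little to detect.

Being caught on a symptomatic plant doesn't mean that a whitefly has acquired much virus. Adults move between plants, some will have only just emerged or arrived, and uptake depends on feeding time and the virus level in that leaf. Some plants may also owe their symptoms to another virus.

Could the crude extract have inhibited amplification or probe cleavage? A whitefly weighs roughly a few tens of micrograms, and each reaction gets only a fiftieth of that, so there is about a microgram of insect or less in 50 µL. Recombinase polymerase amplification tolerates much cruder samples than this, and 20 insects prepared in the same way supported both steps. Inhibition is therefore an unlikely explanation for 30 negatives. The controls also show that the reagents work and that whitefly material alone gives no line.

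Record 40% of insects as carrying detectable viral DNA, with a 95% confidence interval of roughly 27–55%.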